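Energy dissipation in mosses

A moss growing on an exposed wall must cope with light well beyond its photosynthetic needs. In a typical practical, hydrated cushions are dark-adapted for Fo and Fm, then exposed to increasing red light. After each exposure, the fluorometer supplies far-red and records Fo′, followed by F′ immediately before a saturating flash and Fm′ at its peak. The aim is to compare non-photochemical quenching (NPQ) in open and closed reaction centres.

A modulated fluorescence signal scales with the intensity of the measuring light. In some instruments, switching on the far-red source raises that intensity slightly. Fo′ is then overstated relative to Fo, and because the two are close, much of the open-centre quenching goes unseen.

Begin by replacing the moss with an inert fluorescent standard, keeping the settings unchanged. Determine g, the signal with far-red divided by the signal without it, and exclude additive offsets using a non-fluorescent blank. Divide each moss reading made under far-red by g.

Next, deduct the photosystem I background from all readings. The leaf approximation of 30% of Fo may not suit moss, so measure it or test a range. Open-centre NPQ is (Fo/Fo′ − 1) × Fm/Fo, and closed-centre NPQ is Fm/Fm′ − 1.

Quenching may relax during reopening, so verify their ratio by plotting Fm/F′ − 1 against closed-centre NPQ for each cushion. Include only points with actinic light off and centres almost fully and equally open. The slope estimates the same ratio from readings less than a second apart, while the intercept should lie near Fm/Fo − 1.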